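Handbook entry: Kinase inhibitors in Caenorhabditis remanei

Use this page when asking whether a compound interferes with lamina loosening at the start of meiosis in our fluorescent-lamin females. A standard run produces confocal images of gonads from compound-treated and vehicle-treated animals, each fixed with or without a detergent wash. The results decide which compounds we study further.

1. Score unwashed gonads first, because partial inhibition may disrupt lamin redistribution while leaving washout normal.
2. Measure background-subtracted rim/interior intensity in single equatorial planes, since projections mix the two.
3. Divide the transition-zone mean by the mitotic mean, so that each gonad provides one internally referenced replicate.
4. Confirm that vehicle values fall below 1, because support comes only from limited C. elegans work.
5. Keep compounds that push values toward 1 relative to vehicle, even with normal washout, since requiring detergent resistance could exclude partial effects.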